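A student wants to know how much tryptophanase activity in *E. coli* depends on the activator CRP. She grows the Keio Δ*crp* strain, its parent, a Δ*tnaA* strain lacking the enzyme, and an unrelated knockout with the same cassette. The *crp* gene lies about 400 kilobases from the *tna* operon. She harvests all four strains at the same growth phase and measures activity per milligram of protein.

**1. When can a library knockout exaggerate a gene's dependence on its activator?**

This happens when the deletion also removes part of the target or its control region. The risk arises with close neighbors, especially divergent pairs, because library deletions follow the gene boundaries assumed at construction. For such a pair, you locate the construction primers' homology arms in the parent genome and rebuild the deletion if the interval between them reaches the target or its promoter.

**2. Does that concern apply to her strain?**

It does not. The genes are about 400 kilobases apart, so replacing *crp* cannot remove any of *tnaA* or its promoter. She can use the library strain and make the usual comparison.

**3. How should she calculate the dependence?**

After confirming that the marker control resembles the parent, she calculates (parent − Δ*crp*) / (parent − Δ*tnaA*). This assumes that background activity is equal in all strains. A value near one means that nearly all tryptophanase activity depends on CRP, directly or indirectly, under her growth conditions.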